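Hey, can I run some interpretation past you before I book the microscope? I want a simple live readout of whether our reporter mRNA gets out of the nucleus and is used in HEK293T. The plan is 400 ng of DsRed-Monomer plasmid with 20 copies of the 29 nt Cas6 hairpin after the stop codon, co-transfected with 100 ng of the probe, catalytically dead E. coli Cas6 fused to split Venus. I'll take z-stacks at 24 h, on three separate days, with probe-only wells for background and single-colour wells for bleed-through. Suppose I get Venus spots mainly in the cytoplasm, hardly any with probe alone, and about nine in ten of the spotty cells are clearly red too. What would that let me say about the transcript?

Hairpin tagging was established with phage coat proteins on reporter mRNAs in yeast and cultured mammalian cells. It relies on a probe that binds without cutting, little signal without target, and a transcript that tolerates the tag. Inactivating Cas6 addresses the first requirement, and nearly empty probe-only wells would support the second, making spontaneous Venus assembly an unlikely source of the spots.

Tolerance deserves a closer look, since roughly 600 nucleotides of protein-coated hairpins could hinder translation. However, the array lies after the stop codon, outside the ribosome's path. To overturn a qualitative conclusion, it would have to suppress translation almost completely, and clear red fluorescence in nine of ten spotty cells argues against that. A modest reduction remains possible, but would matter only for comparing efficiency with untagged mRNA.

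With bleed-through excluded, the result would support saying that the tagged reporter mRNA is exported to the cytoplasm and translated in the great majority of cells showing spots. DsRed accumulates over hours and could come from probe-free copies, so this describes the transcript population, without showing that any particular spot is being translated or giving an export rate. The plan suits the question, and the microscope can be booked.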